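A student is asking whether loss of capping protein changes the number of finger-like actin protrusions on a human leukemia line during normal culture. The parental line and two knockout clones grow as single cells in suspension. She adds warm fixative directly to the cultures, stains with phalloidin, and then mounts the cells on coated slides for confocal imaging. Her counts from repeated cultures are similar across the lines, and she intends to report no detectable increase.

**When can a coating conceal extra filopodia?**

It can do so when living cells adhere and spread strongly, as capping protein knockout fibroblasts do on fibronectin. Weakly adhesive surfaces must then be tested too.

**Could that have happened here?**

No. These cells were fixed while floating, so they never had the chance to spread on the slide.

**How should she finish?**

She should calculate knockout minus parental mean counts for each replicate, give the average difference with its uncertainty, and report her finding for cells in suspension as intended.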